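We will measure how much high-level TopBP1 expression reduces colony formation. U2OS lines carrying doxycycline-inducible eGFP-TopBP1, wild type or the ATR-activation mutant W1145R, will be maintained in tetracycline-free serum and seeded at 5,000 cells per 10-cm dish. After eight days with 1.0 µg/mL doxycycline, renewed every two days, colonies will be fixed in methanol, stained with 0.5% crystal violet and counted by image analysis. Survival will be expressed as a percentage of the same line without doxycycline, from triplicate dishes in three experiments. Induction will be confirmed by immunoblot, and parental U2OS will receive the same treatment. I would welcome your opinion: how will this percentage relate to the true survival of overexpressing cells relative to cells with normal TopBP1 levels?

Your percentage should closely approximate the true relative colony-forming survival for each line. Leaky expression without doxycycline could make you underestimate the effect, but only if it were high enough to reduce colony formation itself. In tetracycline-free serum, any leak should be a small fraction of the induced level, in cells that already contain endogenous TopBP1 and are routinely propagated in that state. The uninduced dishes are therefore a reasonable baseline.

Normalising each line to itself cancels differences in plating efficiency, the parental cells reveal any effect of doxycycline alone, and regular renewal sustains induction. Proceed as planned, reporting the mean and spread across the three experiments.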